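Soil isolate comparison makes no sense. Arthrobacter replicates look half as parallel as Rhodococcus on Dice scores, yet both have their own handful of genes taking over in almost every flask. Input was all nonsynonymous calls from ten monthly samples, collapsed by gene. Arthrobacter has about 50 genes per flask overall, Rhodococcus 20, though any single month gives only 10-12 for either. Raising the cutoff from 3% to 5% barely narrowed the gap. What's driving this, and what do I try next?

Pooling months is the likely driver. Arthrobacter turns over more transient variants, which swell the Dice denominator and hide the shared winners. These could be real lineages or sporadic false calls, and cutoffs miss any that briefly spike.

1. Keep mutations detected in at least two months in the same flask, then collapse by gene, so separate transients don't mimic persistence. If Arthrobacter loses more genes and the gap largely closes, transients probably explain it. Check whether restoring high-frequency mutations new in month ten matters.
2. Cross-check with Dice for each month separately, or Bray-Curtis on per-gene frequencies.
3. Inspect reads for Arthrobacter calls seen only once. Strand bias, repeats or clustering in one batch suggest artefacts, so filter both species alike and check against each ancestor.

Report both pooled versions, judging lasting parallelism from the persistent mutations. If the transient calls hold up, report turnover as a separate result.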